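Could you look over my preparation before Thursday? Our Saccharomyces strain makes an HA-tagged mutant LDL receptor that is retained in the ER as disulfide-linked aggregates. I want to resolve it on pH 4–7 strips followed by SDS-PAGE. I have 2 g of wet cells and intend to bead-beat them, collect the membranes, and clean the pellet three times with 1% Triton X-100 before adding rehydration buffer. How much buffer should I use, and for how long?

Use about 1 mL for an hour, but the change that matters most is removing Triton from your washes. Your receptor is membrane-anchored, and non-ionic detergent can merge its aggregates into larger ones that rehydration buffer cannot dissolve. Most of the receptor could then be spun out before reaching the strip.

Break the cells in 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF. Remove debris at only 800 × g for 5 minutes, then collect membranes at 16,000 × g for 45 minutes at 4°C. If you want a wash, use that same detergent-free buffer.

Take the drained pellet straight into 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT at room temperature. CHAPS is fine within this complete mixture. After the hour of mixing, repeat the long spin at 20°C and bring the supernatant to 0.5% ampholytes.

This behavior is documented for very few proteins, so boil the leftover pellet in 4% SDS with DTT and probe matching proportions of both fractions for HA.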